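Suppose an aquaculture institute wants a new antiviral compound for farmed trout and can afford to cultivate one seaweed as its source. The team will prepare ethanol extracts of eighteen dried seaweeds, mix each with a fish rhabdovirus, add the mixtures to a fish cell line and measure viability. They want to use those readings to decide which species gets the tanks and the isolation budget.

**1. What could go wrong if the top scorer simply gets the tanks?**

The institute could end up farming a source of pheophorbide A, a familiar chlorophyll breakdown product. Tens of ng/mL can protect cells when pre-incubated with SARS-CoV-2, so traces can explain a leaf extract's whole effect. Laboratories differ in what they find, and the approach isn't established for fish viruses, but seaweeds contain chlorophyll and deserve a check.

**2. How can the team tell whether it matters here?**

They should measure the pigment in their best extracts by HPLC at 650 nm, injecting 10 mg/mL extract against standards of about 0.06–15 µg/mL. They then test pure pigment across the levels those extracts deliver, under usual handling and on a strictly light-protected plate, since it is a photosensitizer. If it is inactive under usual handling, ranking by protection stands. If shielding lowers its protection, they should standardize lighting. Standards and extracts always get identical light.

**3. If the pigment is active, how should they choose?**

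They quantify it in every extract and build its dose-response curve from three independent runs, covering negligible to full protection. They test extracts at five doses from about 2 to 100 µg/mL, with virus-free wells to reveal toxicity or an inflated viability signal, and calculate:

Protection = (sample − virus control) / (cell control − virus control).

At each non-toxic dose, they multiply dose by pigment mass fraction and read the prediction from the curve, diluting further if it nears 100%. They keep extracts above 80% protection and significantly above prediction, correcting for multiple comparisons. Where pigment is negligible, the comparison is with zero, allowing about ten percentage points of noise.

An excess could come from other chlorophyll derivatives, so they repeat the comparison after partitioning and fractionation, using LC-MS to find features enriched in fractions with excess relative to their neighbors. The first candidate for the tanks is a strongly protective seaweed whose excess repeats in an independent run.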